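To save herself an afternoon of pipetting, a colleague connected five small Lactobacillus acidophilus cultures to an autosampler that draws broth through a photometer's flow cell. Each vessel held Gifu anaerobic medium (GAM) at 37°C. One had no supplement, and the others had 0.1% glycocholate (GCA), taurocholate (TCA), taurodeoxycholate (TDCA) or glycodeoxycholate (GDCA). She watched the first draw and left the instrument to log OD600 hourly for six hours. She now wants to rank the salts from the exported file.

A ranking taken straight from this file could mistake failed sampling for an effect of GDCA on growth. GAM cultures with 0.1% GDCA can set gradually, so a normal first draw says little about later ones. An autosampler needs flowing broth just as a pipette does, and the photometer may log a number whatever reaches it.

She should treat any readings from thickened broth as invalid. Their error has no known size or direction, and neither blank subtraction nor plating those samples will rescue them. If she cannot establish that the vessel stayed fluid, she should repeat the run.

The repeat should use 0.05% GDCA, which allows a six-hour series. GCA and TCA can stay at 0.1%, and so can TDCA, although it is also a deoxycholate conjugate. A fair toxicity ranking additionally needs all four at about 1 mM.

Because the solidification is sparsely documented, she should first rehearse all six hours with inoculated and sterile media, checking flow by hand hourly and lowering any concentration that thickens.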